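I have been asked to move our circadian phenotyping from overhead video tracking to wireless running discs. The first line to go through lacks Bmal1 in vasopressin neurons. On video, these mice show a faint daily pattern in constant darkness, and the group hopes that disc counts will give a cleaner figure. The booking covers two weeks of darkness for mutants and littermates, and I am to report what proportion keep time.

My first problem is the booking. A disc measures voluntary running, so I should plan as I would for a wheel. These mutants usually retain a weak home-cage rhythm, yet most lose their wheel rhythm after roughly 10–20 days in darkness. I cannot promise a cleaner figure, and two weeks could end before the loss shows.

I will ask for four weeks. For each mouse, I will run chi-square periodograms on days 1–7 and 22–28, locate any breakdown on the actogram, and report the fraction rhythmic in each window. Pooling all the days could let early cycles carry an animal over the threshold. I also need littermates to pass in those short windows, and mutants to run enough to score.

The cameras should stay on, with some cages left without discs. Loss in running alone would suggest an output defect. Loss in both readouts only in disc cages would implicate disc access, while loss in all cages would implicate time in darkness.

Findings vary between labs, so this comparison will also test whether my expectation holds here.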